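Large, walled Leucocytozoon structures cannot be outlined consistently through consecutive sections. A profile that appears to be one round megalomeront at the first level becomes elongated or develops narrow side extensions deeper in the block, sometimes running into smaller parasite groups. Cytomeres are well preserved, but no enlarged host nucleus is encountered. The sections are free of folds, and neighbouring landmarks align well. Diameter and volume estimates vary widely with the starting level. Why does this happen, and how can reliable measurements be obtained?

These may be clusters of ordinary meronts filling branching vessels, whose walls mimic a capsule. Lobed megalomeronts or separate parasites pressed together are also possible. With good alignment and no folds, distortion is unlikely, and any formula assuming a sphere will vary with the starting level.

Stain adjacent sections for smooth muscle actin, using normal vessels as controls. Capsules can label too, so also look for a cellular lining, red cells within an intact wall and continuity with capillaries. These criteria are provisional. If they agree, report measurements as intravascular meront clusters.

Trace each structure through complete serial sections at 2 µm. Count profiles together when their contents join within a continuous wall, and separately when a wall persists between them. PAS or reticulin can sharpen the boundary, and in situ hybridization helps confirm small groups, but none establishes the stage.

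Estimate volume by the Cavalieri method, multiplying summed profile areas by the distance between sampled sections. Use a random start and about 10 to 15 evenly spaced levels spanning the whole structure. Fiji with TrakEM2 can reconstruct ambiguous connections. Report volume and maximum length, treating incomplete structures as minimum estimates. If boundaries remain unclear, measure the whole group or the parasite volume fraction.

An enlarged host nucleus is easily missed in partial series. If it is absent throughout, use genus-specific probes or sequence microdissected material, because Haemoproteus megalomeronts lack one. In chickens, extracellular L. caulleryi megalomeronts can too. Record unresolved structures as stage undetermined.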